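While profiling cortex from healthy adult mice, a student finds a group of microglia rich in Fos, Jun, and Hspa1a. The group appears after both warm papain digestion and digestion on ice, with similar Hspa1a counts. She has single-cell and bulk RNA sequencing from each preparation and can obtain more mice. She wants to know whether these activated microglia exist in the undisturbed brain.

**1. Does agreement between the preparations answer her question?**

No, it leaves the transcripts' origin unresolved. Chilled cells transcribe less, but they can still induce heat shock genes and respond to cold itself. A response common to both digests is invisible when they are compared. This has been shown in only one system, so she must check cortex herself. Immediately homogenized cortex would be a better baseline, although its mixture of cells differs.

**2. What experiment would reveal the RNA made during preparation?**

She should replicate both protocols with 10 mM 4-thiouridine in light-protected buffers for about 30 minutes, avoiding long exposures at this dose. A digest without label measures background and shows whether labeling disturbs expression, in which case she should adjust the dose. If feasible, she should also label intact mice for 30 minutes and homogenize their cortex. This reveals ordinary turnover, though injection can add stress.

Extracted RNA then receives 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate at 50°C for 15 minutes. Cells are instead fixed in 80% methanol and left with 10 mM iodoacetamide overnight at room temperature. Both reactions are quenched with DTT before libraries are made.

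**3. How should she read the results?**

She counts T-to-C conversions with base quality of at least 20. Because variants imitate labeling, she masks bulk positions with more than 25% mismatches or under ten reads. She divides each gene's conversions by its sequenced reference Ts and flags rates five or more standard deviations above the mean of all genes. Flagged genes that are low in both controls were probably induced, while those high in intact mice may just be replaced quickly.

Next, she drops molecules with two or more conversions, regenerates the single-cell counts, and reclusters with her original settings, trying other cutoffs too. If the group joins the remaining microglia, preparation probably created it. Persistence does not prove it native, because labeling is incomplete and misses earlier stress, RNA degradation, and selective cell loss.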